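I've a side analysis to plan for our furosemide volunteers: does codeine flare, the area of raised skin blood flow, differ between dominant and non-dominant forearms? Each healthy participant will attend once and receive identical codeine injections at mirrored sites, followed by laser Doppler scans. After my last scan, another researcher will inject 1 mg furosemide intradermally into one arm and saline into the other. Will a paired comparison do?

Furosemide would matter if it went in ahead of the challenge. In healthy forearms, that dose produces about double saline's flare with no itch or swelling to give it away. Labs differ on this, so in that order I would check by imaging both pretreatments alone.

Here, though, my images will be complete before anyone receives the drug, and neither it nor its solvent can affect an earlier measurement. I'll subtract non-dominant from dominant flare area for each participant, run the ordinary paired test, and report the mean difference with its confidence interval.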